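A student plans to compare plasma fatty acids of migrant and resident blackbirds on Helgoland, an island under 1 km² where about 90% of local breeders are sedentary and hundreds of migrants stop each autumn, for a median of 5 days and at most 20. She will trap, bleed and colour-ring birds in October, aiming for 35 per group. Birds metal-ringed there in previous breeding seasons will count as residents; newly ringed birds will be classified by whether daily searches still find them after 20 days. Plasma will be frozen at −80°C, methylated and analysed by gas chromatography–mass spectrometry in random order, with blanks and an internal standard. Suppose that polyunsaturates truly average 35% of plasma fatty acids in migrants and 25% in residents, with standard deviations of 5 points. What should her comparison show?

If I imagine this comparison failing despite clean blanks and a steady internal standard, I look first at the labels on the birds, because no chemical control can check those.

A ring from an earlier breeding season shows that a bird bred or hatched locally, but does not prove that it stays for winter. Some supposed residents could therefore be migrants that have not yet left. How many would it take to matter? About 90% of local breeders are sedentary, so I would expect three or four wrong labels among 35 at most, and fewer if some have already departed. Even if those birds had the full migrant profile, the resident mean would only rise from 25% to 26%. Halving the difference would require about half the group to be mislabelled, which is far beyond what these numbers allow.

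The reverse error is a newly ringed resident that dies or escapes notice and gets counted as a migrant. On an island under a square kilometre, daily searches should find most colour-ringed residents, and passing migrants should dominate the unringed catch. Since stopovers last at most 20 days, the cutoff also keeps lingering migrants out of the resident group. If a tenth of the migrant group were nevertheless residents, its mean would fall by just one point. Both errors shrink the gap slightly, and neither would invent one.

I therefore expect her to find clearly more polyunsaturates in migrants, at about 34–35% against 25–26% in residents. With 35 birds per group and standard deviations near 5 points, the standard error of the difference is roughly 1.2 to 1.3 points. The expected gap of 8 to 10 points is six or more standard errors, so although some individuals will overlap, the group difference should be unmistakable. Her plan should work as it stands.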